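How would you spot a weakness in something that never has to work? Zebrafish larvae given a muscle-wasting steroid can have muscle that looks perfectly sound, probably because they swim too little to tear it. Warm them so that they swim hard, and fibres come loose.

Or take mammary cells carrying cancer-promoting genes. Fed growth supplements continuously, they can form colonies in agar with or without the tumour suppressor p53. Withhold the supplements for three days and p53's restraint shows, possibly because it now has a stress to answer. Both times, an easy life conceals a real difference.

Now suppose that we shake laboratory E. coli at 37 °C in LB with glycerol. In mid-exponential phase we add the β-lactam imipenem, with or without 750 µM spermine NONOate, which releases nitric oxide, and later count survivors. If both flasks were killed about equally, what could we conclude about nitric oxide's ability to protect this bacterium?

Notice that we would be judging an ability from one generous environment. A system with resources to spare can absorb a disturbance, so the disturbance seems unimportant. Our broth is the quiet dish, or the supplemented agar, although what it hides is protection. Killing apparently depends on the proton motive force, the energy stored across the membrane. Nitric oxide inhibits respiration, but richly fed cells probably keep that force up by other routes, such as fermentation, and go on dying. We would underrate nitric oxide.

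So we could conclude only that it gave little protection in this broth. The effect depends strongly on medium, and the same dose can save most cells in minimal salts with 0.4% glucose. Repeat there, alongside LB, confirming that imipenem alone kills well in both. Include about 50 µM CCCP, which drains the proton motive force, with and without drug as your positive control. Then measure membrane potential with the dye DiSC3(5) after 15 minutes of nitric oxide. If depolarization and survival are both greater in minimal medium, report medium-dependent tolerance.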